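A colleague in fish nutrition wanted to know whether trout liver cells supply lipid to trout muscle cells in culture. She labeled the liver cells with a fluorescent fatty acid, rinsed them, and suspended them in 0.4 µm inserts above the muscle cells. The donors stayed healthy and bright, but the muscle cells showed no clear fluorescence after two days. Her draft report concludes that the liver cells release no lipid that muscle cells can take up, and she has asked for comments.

The conclusion goes beyond the experiment, which tested only material able to cross the insert. Fatty acids on albumin and small particles should get through, but large vesicles and budded lipid droplets might not. The essential missing condition is unfiltered conditioned medium placed directly on the muscle cells.

She should label and rinse new donors, reserve the last rinse, and leave the cells in dye-free medium for about a day at their usual temperature. A five-minute spin at 300 × g will remove cells, which she should verify by microscopy. Any fatty layer at the top belongs in the sample. Gentle handling matters most here, because routine syringe filtering, hard centrifugation, or freezing could remove or damage the very material in question.

In a 24-well plate, separate muscle cultures should receive about 500 µL of the fresh medium, a portion of it filtered at 0.4 µm, or the reserved rinse. Inserts should run alongside with equal numbers of donors per recipient. She should image at 6 and 24 hours, continue if labeling is still developing, and take confocal stacks to locate the dye inside cells.

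With background removed, 1 − (filtered intensity / unfiltered intensity) estimates the share of transfer that filtration eliminates. Passing albumin-bound probe through the same type of filter will reveal whether adsorption contributes.

If the unfiltered medium labels muscle cells while the rinse and inserts do not, her conclusion reverses, and a large carrier becomes a candidate. If inserts also work this time, some carriers are small. If neither route works, she should try direct co-culture before suggesting that the cells must touch.

Support for this concern is qualitative and comes from other cell types, so it may not apply to trout. She would need to isolate and image particles to identify a carrier. For now, the report should say only that no transfer was detected across 0.4 µm pores.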